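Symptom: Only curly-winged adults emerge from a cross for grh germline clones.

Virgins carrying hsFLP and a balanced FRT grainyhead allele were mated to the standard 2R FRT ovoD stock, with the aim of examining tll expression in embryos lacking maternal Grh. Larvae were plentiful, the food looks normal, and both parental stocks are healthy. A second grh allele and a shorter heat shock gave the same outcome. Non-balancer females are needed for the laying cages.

Cause: The grh/ovoD class dies, probably because this ovoD insertion disrupts grh itself. The site is inferred rather than mapped. To confirm lethality, count adults from an unheated cross, where one-third should otherwise lack the balancer. Scaling up will not help.

Remedy: Replace ovoD selection with a fluorescent marker.

1. Cross your virgins to a maternally expressed GFP line with the same arm and FRT, such as FRT42D ubi-GFP for FRT42D grh.
2. Heat the larvae to 37°C for one to two hours, and repeat the next day.
3. Cage non-curly virgin daughters with GFP-free males.
4. Select GFP-negative embryos by hand, then fix them. Heterozygous germlines still lay, and all their eggs glow, so expect to discard most of the collection.
5. Verify that unheated mothers give essentially no dark eggs.

Related problem: A paternal CyO, ftz-lacZ balancer may fail to show stripes when maternal grh is missing. Unless about half the selected embryos stain, do not call the unstained ones zygotic nulls. Validate another marker or leave their genotype unassigned.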